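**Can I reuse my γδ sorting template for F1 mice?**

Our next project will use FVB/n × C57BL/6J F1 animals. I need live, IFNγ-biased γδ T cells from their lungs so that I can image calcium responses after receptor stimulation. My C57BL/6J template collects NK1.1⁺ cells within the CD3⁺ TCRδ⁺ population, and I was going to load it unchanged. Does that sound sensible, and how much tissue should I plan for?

Test that gate before you commit to it, because the parental strains disagree. In C57BL/6J, NK1.1 is brighter on CD27⁺ γδ T cells, the ones inclined to make IFNγ. In FVB/n, it is brighter on the CD27⁻ cells inclined to make IL-17, so your template would probably pull out the wrong group there. The evidence covers lungs and lymph nodes from young adult females in a single FVB/n colony. It doesn't tell us what an F1 will do, but you can find out.

1. Budget around 5,000 sorted γδ T cells per lung as a starting guess, with fewer than half being CD27⁺. Pool enough F1 tissue for a practice run with controls, and bring along some C57BL/6J lung.
2. Put both PK136 for NK1.1 and LG.3A10 for CD27 in the panel. CD27 works for analysis in BV510 at 1:200 or PE/Dazzle594 at 1:400.
3. Give the cells three hours of PMA, ionomycin and brefeldin A. Hold some back unstimulated so you can spot background and changes in the surface markers.
4. Stain each sample for both markers plus intracellular IFNγ and IL-17A. Work within live CD3⁺ TCRδ⁺ cells, and draw your cutoffs from fluorescence-minus-one tubes.
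5. Look at C57BL/6J first. If NK1.1 favors its CD27⁻ cells, go back over the staining and gating.
6. In the F1, ask whether each marker's positive cells are richer in IFNγ producers and poorer in IL-17A producers than γδ T cells overall. Drop any marker that misses either condition. You will learn which gate works, though not why the parents differ.

CD27 is the fallback I would try, but it comes without established purity or recovery here. It may also lose some producers, since Ifng transcripts occur in Cd27-low cells too. If NK1.1 passes, keep your template. If only CD27 passes, delete the NK1.1 gate and collect CD27⁺ cells.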